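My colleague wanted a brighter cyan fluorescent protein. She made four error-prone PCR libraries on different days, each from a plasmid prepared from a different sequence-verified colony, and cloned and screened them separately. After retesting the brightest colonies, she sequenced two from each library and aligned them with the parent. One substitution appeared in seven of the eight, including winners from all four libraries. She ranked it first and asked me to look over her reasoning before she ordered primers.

Build the recurring substitution by itself in the parent and measure its brightness. Her ranking is sound, and this is the experiment that will establish how much the change contributes.

Counting recurrences can mislead when all the winners come from one library. A variant too scarce to show in the template's Sanger trace, or an error made early in PCR, can spread through that library before anyone screens it. Most winners then inherit it whether or not it helps. In that situation, I would ask for about four randomly picked, unscreened clones to see what was already common.

Her libraries, though, began from four separate verified colonies and were kept apart throughout. An accident of amplification or cloning in one could not have supplied the other three. Repeated recovery of a useful change is the natural reading, so she need not delay for extra sequencing.

I advised her to proceed as follows.

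1. Order the primers, introduce the substitution into a clonally purified parent, and confirm the sequence of the whole gene.
2. Transform the mutant and the parent into fresh cells. Grow several cultures of each side by side and compare fluorescence relative to cell density, so that differences in growth or in the original host cells do not pass for brightness.
3. Meanwhile, finish tabulating the winners' changes, silent ones included. Count identical clones from the same library once, since they are probably siblings.
4. Choose further candidates from that table, favoring different substitutions that lie close together or alter the chemistry in a similar way. Test each singly against the same parent.
5. If one of these does nothing alone, try it together with the recurring substitution, because its benefit may depend on that change.

She can place the primer order today.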